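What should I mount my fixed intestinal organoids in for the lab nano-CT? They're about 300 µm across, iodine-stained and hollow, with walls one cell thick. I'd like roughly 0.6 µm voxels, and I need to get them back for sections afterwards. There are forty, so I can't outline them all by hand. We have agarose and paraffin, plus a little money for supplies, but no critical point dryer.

I'd use paraffin. It supports the thin walls, stays steadier than wet agarose over a long scan, gives better contrast than water, and goes straight to the microtome afterwards.

Set a few organoids, spaced apart, in a small plug of 2% low-melting agarose so you can handle them. Dehydrate through 30%, 50%, 70%, 90% and two changes of 100% ethanol, about 20 to 30 minutes each, since abrupt steps collapse the lumen. Follow with two short xylene changes and three 30-minute wax changes at 60°C. Iodine leaches during processing, so include 0.5 to 1% in the last ethanol. If too little survives, try 0.3% PTA in 70% ethanol overnight, after checking it suits your later stains.

Trim the wax to a pillar under 1 mm wide and fix it to a pin, which lets you bring the source close. Radiant heat there can blur and deform single-cell walls, so wrap any mount in a few snug layers of reflective Mylar and check clearance. The benefit is uncertain, so scan a spare wrapped, then unwrapped. Let it settle in the scanner for an hour, then start around 40 kV with 1,600 to 2,400 projections and drift correction. Expect several hours per scan. Re-embed the pillar in a normal block for sectioning.

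Take three through the whole process first, including segmentation, and photograph them before and after to check shrinkage. Aim for walls bright enough that light denoising and a threshold pick them out, then fill the enclosed space to get the lumen. You can batch that in Fiji. If thresholding leaves gaps, train ilastik on a few scribbled slices and apply it to all forty. Avoid bubbles and touching organoids, which create most of the manual cleanup.

If wax distorts the lumens, try just-melted cocoa butter in a narrow tube. It needs no dehydration and, though crystalline, gives a smooth background for thresholding at this resolution. Check on a spare that you can melt it off and section. For fully hydrated dimensions, use 1% agarose in sealed, thin-walled polyimide tubing of 0.5 to 0.8 mm bore, accepting weaker contrast and more drift. Tubing, Mylar and cocoa butter are where I'd spend the money.

A little eosin during dehydration makes the organoids much easier to find when trimming.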